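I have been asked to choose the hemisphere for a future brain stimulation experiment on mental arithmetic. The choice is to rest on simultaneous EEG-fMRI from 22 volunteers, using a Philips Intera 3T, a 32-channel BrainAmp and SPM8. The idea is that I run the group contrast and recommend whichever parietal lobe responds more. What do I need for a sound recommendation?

I need to know first that both sides were tested. Bench experience with this setup is that left parietal cortex can look dark enough for SPM to discard it, sometimes in most participants. The default mask requires a voxel to exceed 80% of the global mean in every volume, and the group mask requires it in every person. I could end up choosing the right hemisphere because the left was missing, and a looser statistical threshold would not help. The cables might cause the darkening, as might the cap or uneven coil sensitivity, but my steps are the same regardless.

Before opening the contrast, I will overlay the group and first-level masks on the anatomy, calculate the included fraction of each parietal region, and look for matching dark patches in everyone's mean functional image. With intact coverage and intensity, I can analyse as usual.

If cortex with usable signal is missing, I will rescale. That is a workable option, although it has not been shown to be better than altering the mask.

1. I take each volunteer's mean, M, from the spatially normalised, smoothed images.
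2. I average these means to get G.
3. I calculate C = G / M at each voxel, guarding against near-zero denominators.
4. I multiply all that volunteer's smoothed volumes by C.
5. I refit both model levels and confirm that the masks now cover the region.

Darkening that everyone shares will survive this. For leftover holes I will try a lower intensity threshold with an explicit brain mask, watching for noisy voxels. Anything without usable signal gets reported as not assessable.

Since noise is scaled too, I will compare temporal signal-to-noise ratio between hemispheres before testing lateralisation. I will also regress activation estimates on regional attenuation, 1 − M / G. A relationship would suggest residual artefact, and its absence in 22 people would reassure me only modestly.

I will recommend a side only from a direct comparison of two regions that were both tested with usable signal.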